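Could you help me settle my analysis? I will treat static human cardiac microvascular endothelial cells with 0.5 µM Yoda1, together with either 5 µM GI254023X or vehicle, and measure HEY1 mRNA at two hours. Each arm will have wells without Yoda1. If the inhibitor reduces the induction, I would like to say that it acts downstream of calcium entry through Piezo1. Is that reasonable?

A transcript measurement reflects both the incoming signal and the pathway that relays it, so locating a block depends on whether the drug spares that signal. This becomes a problem with DAPT, which lowers the calcium response when given with Yoda1 in these cultures. Your inhibitor is GI254023X, and at 5 µM it suppresses Notch1 cleavage in the same cells without detectably changing calcium.

Run the experiment as designed, normalise HEY1 to the shared vehicle control and compare induction between arms. If it is reduced, place the block downstream of calcium entry.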